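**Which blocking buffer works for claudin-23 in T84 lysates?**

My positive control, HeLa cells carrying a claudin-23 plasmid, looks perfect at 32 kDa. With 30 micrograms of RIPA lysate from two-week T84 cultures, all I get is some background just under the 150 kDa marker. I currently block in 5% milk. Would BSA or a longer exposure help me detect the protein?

**Best answer:** That "background" may be your protein. T84 claudin-23 can run at roughly 130 kDa, probably as an oligomer that withstands SDS, even when the plasmid product runs at 32 kDa. Lining bands up with your positive control is therefore unreliable.

Leave the blocking alone for now. Blot equally mature T84 cultures carrying a non-silencing shRNA or either of two independent claudin-23 shRNAs, and capture the full membrane height. Keep whichever bands drop with both. This migration has not been widely confirmed, so size alone cannot identify yours.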